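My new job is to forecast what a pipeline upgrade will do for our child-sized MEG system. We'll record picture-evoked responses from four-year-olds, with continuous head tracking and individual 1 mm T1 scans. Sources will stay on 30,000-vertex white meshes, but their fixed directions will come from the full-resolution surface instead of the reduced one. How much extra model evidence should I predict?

The upgrade makes one input more exact, but what counts is how far that input moves. A correction finer than the resolving power of the measurement can be perfectly valid and still earn nothing.

In adults, the move is about 10°, whether the white normals are restored or patch-averaged, and good MEG data distinguish about 15°. That gap is the likely reason neither raises the evidence. Children's anatomy and our smaller helmet could change both figures, while fidgeting would tend to blur things further. My provisional forecast is no gain, and I mustn't let that be read as proof that the old directions were best.

The change that does pay in adults is to point each dipole from its white vertex to the corresponding pial vertex, about 25° off the normal. I'll propose these link vectors as a third model, preserving vertex pairs through decimation and computing new lead fields. First I'll measure each candidate's mean rotation in our children. Then I'll simulate at their signal-to-noise ratio, in 7° increments, to find the error that costs 3 units of free energy. Only if the links rotate further than that will I hold out much hope of a better fit.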